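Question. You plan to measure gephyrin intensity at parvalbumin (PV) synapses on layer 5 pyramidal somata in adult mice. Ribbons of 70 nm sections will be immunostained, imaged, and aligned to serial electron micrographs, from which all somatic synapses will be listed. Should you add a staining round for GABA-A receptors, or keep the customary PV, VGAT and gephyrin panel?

Model answer. The customary panel has only one postsynaptic label. A lone label causes losses when candidates must display it to be admitted and some real ones do not.

In fluorescence counts, demanding gephyrin can exclude about 20–35% of these somatic synapses, especially small ones. Laboratories disagree on this, so such counts need checking by receptor staining or ultrastructure.

Here the list comes from the electron micrographs, and gephyrin has no power to remove an entry. A synapse without signal simply contributes a background reading, so receptor staining would rescue nothing. Keep the customary panel, assign PV identity to the listed synapses, and measure gephyrin at each.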